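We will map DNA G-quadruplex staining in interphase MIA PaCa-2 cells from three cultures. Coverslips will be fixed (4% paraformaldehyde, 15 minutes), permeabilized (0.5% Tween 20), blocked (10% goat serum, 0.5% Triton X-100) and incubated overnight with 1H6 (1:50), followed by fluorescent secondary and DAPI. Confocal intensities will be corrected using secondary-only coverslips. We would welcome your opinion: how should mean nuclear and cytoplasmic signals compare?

Mean nuclear signal should be clearly higher than mean cytoplasmic signal in all three cultures. Expect granular or punctate staining within the DAPI-defined nucleus and weak cytoplasmic staining after background correction. The exact ratio will depend on antibody concentration and imaging settings, so it cannot usefully be predicted.

The main reason is where the target lies. Nearly all cellular DNA is nuclear during interphase. Mitochondrial DNA can form quadruplexes, but it makes up only around a percent or less of the total, as a rough figure, and is spread through the cytoplasm. The Triton X-100 in the blocking step should give the antibody adequate access to the nucleus after this fixation.

The point worth weighing is whether 1H6 could bind RNA or other non-DNA material, since the cytoplasm is rich in RNA and secondary-only coverslips do not measure unwanted binding by the primary antibody. To erase the difference, that binding would have to give a cytoplasmic signal per unit area rivalling that from chromatin. This is unlikely, because 1H6 was raised against quadruplex DNA and strongly prefers DNA to RNA. Modest diffuse binding would lift the cytoplasmic baseline and reduce the ratio without reversing it. Nuclease treatment would matter if you wanted to assign faint cytoplasmic foci to DNA, but the predicted ranking does not depend on it. It is best to report the measurement as 1H6 staining intensity, because the antibody can also recognise some thymidine-rich single-stranded DNA and does not give an absolute quadruplex count.

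For the comparison, draw nuclear masks from DAPI, measure cytoplasm in the same optical section, and subtract the matching secondary-only value from each compartment. Keep settings fixed and below saturation, and summarise each culture separately to give three biological replicates. The design is suitable for the question and should show predominantly nuclear staining.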